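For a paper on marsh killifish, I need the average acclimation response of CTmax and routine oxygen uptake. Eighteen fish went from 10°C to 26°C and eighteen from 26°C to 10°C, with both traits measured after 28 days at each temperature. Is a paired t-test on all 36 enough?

First compare your two groups at 10°C, then separately at 26°C, with confidence intervals. Four cold weeks may not erase warm exposure and testing: expect CTmax around a degree high and oxygen uptake low. Earlier cold seems to leave warm values alone, so pooling would preserve half the error, understating the CTmax response and overstating the metabolic one.

If the groups separate only at 10°C, report an unpaired comparison of their first measurements. Elapsed time could also contribute. In future, begin cold or lengthen the cold stay after warmth, and include constant-temperature controls.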